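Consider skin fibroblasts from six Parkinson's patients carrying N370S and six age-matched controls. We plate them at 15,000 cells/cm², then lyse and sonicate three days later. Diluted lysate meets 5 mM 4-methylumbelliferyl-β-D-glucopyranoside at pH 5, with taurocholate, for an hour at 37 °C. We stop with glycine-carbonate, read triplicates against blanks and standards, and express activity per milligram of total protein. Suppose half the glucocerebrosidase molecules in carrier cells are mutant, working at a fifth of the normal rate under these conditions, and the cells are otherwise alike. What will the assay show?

Glucocerebrosidase cleaves the substrate to release 4-methylumbelliferone, which fluoresces strongly once we raise the pH with glycine-carbonate. Sonication frees the enzyme from lysosomes, while taurocholate and the acidic buffer support its activity and suppress the contribution of non-lysosomal β-glucosidase. With ample substrate and diluted lysate, product accumulates roughly linearly over the hour. After subtracting blanks and converting against standards, we have a rate that reflects the number of enzyme molecules multiplied by their average activity.

Because we divide by total protein, we might wonder whether a difference in lysosome content could pass for a difference in the enzyme. For that to happen, one group would need systematically more or less lysosomal material per milligram of protein. Here the cells are otherwise alike, and we plate them at the same density and harvest them on the same day. A milligram of protein therefore contains the same amount of glucocerebrosidase in both groups, and the normalisation simply corrects for how much lysate we add.

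We can then add the contributions of the two forms. The normal half of the molecules supplies 50% of control activity. The mutant half, working at a fifth of the normal rate, supplies another 10%. Together they give 0.5 + (0.5 × 0.2) = 0.6 of the control rate.

We will see carrier lysates averaging about 60% of control activity per milligram of protein, a reduction of about 40%. If controls released 100 nmol of product per milligram per hour, for example, carriers would release about 60. Individual lines will scatter around those means, so we average each set of triplicates and compare six donors with six. The lower carrier mean reflects the slower mutant enzyme, with most of the remaining activity coming from the normal copy.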